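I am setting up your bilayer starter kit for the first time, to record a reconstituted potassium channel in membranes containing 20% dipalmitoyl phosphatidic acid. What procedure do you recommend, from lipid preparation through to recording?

Start with DPhPC alone to learn the rig, painting from 10 to 20 mg/mL in decane onto a primed, dried 100 to 200 µm aperture. Then use 80:20 DPhPC/DPPA by moles. DPPA melts near 65 °C and dissolves poorly in decane, so membranes can contain less than intended. Warming may not keep it dissolved, and spinning removes it. If you only need the PA headgroup, POPA or DOPA is much easier.

Dissolve DPPA in warm chloroform/methanol (2:1), adding a trace of water if needed. Mix the lipids in glass, dry under nitrogen, then under vacuum for an hour. To avoid dissolving them in decane, suspend in 75 °C water at 30 mM total and dry 5 µL over the aperture, cup horizontal, under vacuum for an hour. This route suits DPPS but needs validating for DPPA, so check surface charge with nonactin conductance against identically prepared DPhPC. Alternatively, fold bilayers from monolayers, or form droplet bilayers from liposomes extruded at 75 °C.

Use 150 mM KCl cis and 15 mM trans, with 10 mM HEPES at your channel's preferred pH (KcsA needs about pH 4 on its intracellular side, so use succinate there). Connect Ag/AgCl electrodes through agar bridges, and zero the offset in symmetric buffer beforehand. Fill the cup (trans), press on its top to push buffer through the lipid plug, fill cis, and reseal with a brush dipped in plain decane. Look for about 0.4 µF/cm², over 10 gigaohms and a quiet five-minute baseline.

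Exchange the cis buffer. Since your channel may not survive drying, add 1 to 5 µL of proteoliposomes cis now and stir, raising the salt there if fusion is slow. Once channels appear, equalise the KCl and record between ±100 mV, filtering at 1 kHz and sampling at 10 kHz. Confirm identity with a known blocker.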